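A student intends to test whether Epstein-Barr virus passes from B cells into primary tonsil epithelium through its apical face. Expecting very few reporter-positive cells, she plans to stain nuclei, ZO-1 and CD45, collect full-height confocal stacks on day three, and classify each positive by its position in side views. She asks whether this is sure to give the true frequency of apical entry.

**1. How do the positives in her images come to be where they are?**

Some may be infected within the sheet and stay there. Others can lie on top, even in sealed tonsil cultures. Those are probably unpolarized and may have been there all along, or they might have been expelled, as happens in airway cultures infected with measles virus or rhinovirus.

**2. Does her imaging guarantee the true frequency?**

No, it establishes position on day three, which a bulk count cannot do. She should exclude CD45-positive cells, define the sheet with the reporter hidden, and use XZ and YZ views to separate positives sharing the ZO-1 belt from those above it. Counting both groups can overstate entry, while counting only the first can understate it.

**3. What should she add?**

She needs unexposed inserts to reveal cells already on top, earlier harvests to show where positives first appear, and apical washes to catch shed ones. She should report integrated positives per hundred integrated cells, list overlying and ambiguous cells separately, and treat a progression from sheet to surface or wash as support for true entry.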